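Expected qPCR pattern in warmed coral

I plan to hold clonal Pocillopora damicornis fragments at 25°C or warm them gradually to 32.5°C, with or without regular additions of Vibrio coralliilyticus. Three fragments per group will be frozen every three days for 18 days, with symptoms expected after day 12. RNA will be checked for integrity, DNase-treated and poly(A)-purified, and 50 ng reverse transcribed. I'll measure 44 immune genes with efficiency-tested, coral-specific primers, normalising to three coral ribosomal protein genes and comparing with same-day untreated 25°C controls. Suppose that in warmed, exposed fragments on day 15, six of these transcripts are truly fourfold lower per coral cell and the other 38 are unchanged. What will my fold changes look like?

I first wonder what else comes through the preparation. Freezing preserves algal RNA along with coral RNA, and poly(A) selection captures both while discarding most bacterial RNA. Bleaching could therefore raise the coral share of my 50 ng. But coral-specific primers ignore the algae, and targets and references rise together, so normalisation cancels this. Mild inhibition from carried-over mucus, skeletal salts or DNase reagents should largely cancel too.

Could failing tissue shift everything? Poly(A) capture of broken RNA loses sequences far from the tail, but producing fourfold differences would take degradation that my integrity check should reveal. Stress might also alter all three ribosomal protein transcripts together. They would have to fall about fourfold per cell to hide the six decreases, and I would expect much less drift in tissue that still yields intact RNA. Any drift would also move all 44 genes equally, so it would show in the other 38 and could not single out six.

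I expect the six transcripts to read about 0.25 relative to same-day controls, a log2 change near −2 or a ΔΔCt near +2, with the other 38 scattered around 1. The warmed, unexposed group will tell me how much of that decrease heat alone produces.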